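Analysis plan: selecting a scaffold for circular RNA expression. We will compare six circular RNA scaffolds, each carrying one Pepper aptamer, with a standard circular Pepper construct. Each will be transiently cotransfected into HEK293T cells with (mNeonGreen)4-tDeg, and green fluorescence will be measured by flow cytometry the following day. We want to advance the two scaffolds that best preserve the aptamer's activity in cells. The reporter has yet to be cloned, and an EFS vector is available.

**Reporter.** All comparisons will use a UbC-driven reporter, made by replacing miniCMV in Addgene #129402 with UbC using MluI/HindIII. The ranking depends chiefly on this choice. In transiently transfected HEK293T cells, EFS gives bright fluorescence in the absence of Pepper and only about twofold activation with circular Pepper. An inactive scaffold would therefore give about half the raw signal of the standard, and intermediate scaffolds would be crowded into a narrow range. Subtracting that background would leave its well-to-well variation in the estimates. UbC gives a nearly dark baseline and roughly tenfold activation, leaving much more room to distinguish candidates.

**Samples.** Cells will be seeded in 24-well plates 24 h before transfection. Every plate will include reporter alone, reporter with standard circular Pepper (Addgene #129405), and untransfected cells. All conditions will be run in triplicate, with transfections using 500 ng per plasmid and 1.5 µL Lipofectamine 3000 in Opti-MEM. Medium will be changed after 5 h.

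**Acquisition.** After a further 24 h, cells will be trypsinized, washed, resuspended in cold PBS and read in the FITC channel (525/40). We will gate on single cells without selecting for green fluorescence. Parallel coverslips, seeded at 1 × 10^5 cells per 14 mm coverslip, will document the background.

**Outcome.** Activation for each scaffold will be calculated as:

A = mean fluorescence with scaffold / mean fluorescence with reporter alone

Activity relative to the standard on the same plate will be:

R = (A for scaffold − 1) / (A for standard − 1)

An R of zero means no activation, and an R of one matches the standard. We will report each replicate along with the mean.

**Decision.** Scaffolds will be ranked by mean R obtained with the UbC reporter, and the two highest will advance.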